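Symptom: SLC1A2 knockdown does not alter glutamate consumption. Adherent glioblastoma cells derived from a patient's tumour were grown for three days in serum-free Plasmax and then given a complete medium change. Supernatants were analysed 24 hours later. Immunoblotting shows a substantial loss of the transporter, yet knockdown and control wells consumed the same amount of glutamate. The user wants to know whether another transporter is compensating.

The usual first move is to try a stronger knockdown or screen for other transporters. Before doing either, look at the raw final concentrations. If both are at the assay's floor, the totals match because both cultures used everything available.

Control monolayers can remove the medium's approximately 100 µM glutamate within about 3 hours, leaving almost none for the remaining 21. Cells working at a third of that speed would still finish long before collection. Rapid clearance is not a universal finding, so verify it in your line.

Repeat at the same density and volume, drawing samples at 0, 0.5, 1, 2, 3, 6 and 24 hours. Subtract any drift seen in cell-free wells, and fit a line to each culture's initial decline. Convert to nmol/hour/mg by multiplying the loss in µM/hour by the mL of medium and dividing by the mg of protein. If few points lie well above the detection limit, or removing the last shifts the slope, sample earlier or increase the volume. Pursue compensation only if these early rates also match.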